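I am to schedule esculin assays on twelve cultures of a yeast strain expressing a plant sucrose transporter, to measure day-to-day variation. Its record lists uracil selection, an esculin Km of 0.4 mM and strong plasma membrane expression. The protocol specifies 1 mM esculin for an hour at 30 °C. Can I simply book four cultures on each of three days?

Replicates are worthless if an inherited dose leaves my subject below detection. I remember that guidance-protein stripes strong enough to repel one kind of neuron can leave another, responsive kind looking indifferent.

The equivalent here is low-affinity SUT4, which can work yet read like empty vector at 1 mM, probably because little substrate binds. Accounts vary, so with SUT4 I would check 8 mM at pH 5 and sucrose competition.

But that needs a Km well above the concentration supplied. Mine is 0.4 mM for esculin itself, so 1 mM gives 1/(0.4 + 1), or about 70% of the maximum rate. I will keep 1 mM and book the three days, with two washes, OD600 normalisation and the ordinary empty-vector wells each day.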